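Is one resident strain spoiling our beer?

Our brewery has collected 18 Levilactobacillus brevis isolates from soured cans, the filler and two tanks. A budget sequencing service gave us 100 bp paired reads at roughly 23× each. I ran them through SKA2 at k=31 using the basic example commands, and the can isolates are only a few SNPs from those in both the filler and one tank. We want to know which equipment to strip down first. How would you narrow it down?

Begin by recovering the differences that your run probably threw away. Unless told otherwise, SKA2 treats any k-mer with fewer than five copies as an error. With reads this thin, that can hide the majority of SNPs in an alignment and make distinct sources look alike.

Your 23× yields at most 23 × (100−31+1)/100, or about 16×, in k-mers. Any k-mer with a base below Q20 is also discarded, and a position counts only if it passes in both isolates being compared. These losses multiply.

1. Get count histograms by running `ska cov` at k=31, making sure to cover the isolates with the fewest reads. The fitted curve is w·Poisson(1) + (1−w)·Poisson(c), in which w is the proportion of errors and c is the coverage of genuine k-mers.
2. Check that the curve follows the data. The automatic cutoff marks where genuine k-mers first outweigh errors. For better sensitivity at your depth, take the low point between the peaks.
3. Make a new file from the FASTQs with `ska build`, setting `--min-count` to that number. Something near 3 is plausible, but let the histogram decide. Nearly all the improvement comes from this step.
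4. List the split k-mer totals with `ska nk`. They should be near the genome length, about 2.5 million. Much less implies continuing dropout, and much more implies noise or contamination.
5. Run `ska distance` again, noting how many sites each pair lacks, and try adjacent thresholds. If the closest source flips between filler and tank, buy more depth or compare by read mapping or assembly before dismantling anything.

No correction factor can replace the rerun, because losses vary between pairs. Even afterwards, assume that about one SNP in ten is missing and that a rare call is false, so a one-SNP lead settles nothing. A lower threshold also cannot reveal changes in repeats or within 15 bases of one another. Keep the depth and threshold with the results in your quality records.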